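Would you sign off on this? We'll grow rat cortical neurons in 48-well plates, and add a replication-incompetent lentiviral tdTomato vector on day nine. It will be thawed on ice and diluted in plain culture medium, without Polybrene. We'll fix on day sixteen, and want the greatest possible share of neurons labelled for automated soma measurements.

I'd look at what nine days of growth puts between the vector and the cells. Enclosed targets often seem unreactive simply because reagents can't get at them. Peroxide, for example, links exposed cysteines in a protein but largely misses buried ones, probably because the fold excludes it.

Your neurons will be enclosed in hyaluronan-rich matrix, which appears to impede the vector, so you would lose cells that could have been measured.

Add hyaluronidase with the vector to increase transduction. Dissolve it that day at 90 U/mL in complete medium, make it one-third of the final volume, and leave it for at least 48 hours. The resulting 30 U/mL doesn't detectably increase death, but don't escalate, as 100 U/mL can harm cultures. Keep some enzyme-free wells to confirm that soma size is unchanged.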